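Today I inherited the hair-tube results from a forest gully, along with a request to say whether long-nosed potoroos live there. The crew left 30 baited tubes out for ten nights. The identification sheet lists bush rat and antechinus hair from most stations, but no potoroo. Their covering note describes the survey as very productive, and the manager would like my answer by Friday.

A device can sample other mammals readily while missing a resident target, so all that rat hair cannot tell me whether potoroos would visit.

I need potoroo detections per working tube-night, p, from identical tubes at occupied sites. Then I'll report P = 1 − (1 − p)^300. If P is low, I'll write "inconclusive" and recommend whichever method detects potoroos better.

Method comparisons vary among labs, and I can't borrow another species' rate. I'll check by alternating tubes, inspected daily, with cameras or cage traps where potoroos are known to live.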